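To rank enzyme treatments in mice with Fabry disease, people measure how much of a stored lipid remains. I've been reading that its hydroxylated forms in kidney barely respond, for unknown reasons. Adding them to the responsive forms makes different treatments look alike, so each class should be measured separately.

I also read about sedative-like compounds that hardly alter a receptor's current until one binding site is blocked, whereupon they inhibit it. Enhancement at that site probably offsets inhibition elsewhere. In both cases, the net reading is a poor guide to what its ingredients are doing.

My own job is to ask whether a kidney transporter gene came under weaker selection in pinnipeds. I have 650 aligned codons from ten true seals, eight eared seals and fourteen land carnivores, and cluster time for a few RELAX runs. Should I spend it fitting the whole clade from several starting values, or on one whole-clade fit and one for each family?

The first option yields only a net reading, in which an unchanged part can dilute a shift and an opposing part can subtract from it. The shared K is my total lipid. A family under unchanged selection would resemble the resistant forms, and one under stronger selection would resemble the proposed opposing site. Either could make me miss relaxation in its relatives.

The match is imperfect, because those examples leave small or flat results. RELAX can return a convincing K above 1, meaning intensification, while one family is significantly relaxed. I therefore can't reserve my suspicion for a null result, and repeated convergence wouldn't expose the problem.

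I'll take the second option, since the major subclades need their own tests before I report intensification or dismiss relaxation. Each family, with its internal branches, goes against the same explicitly labelled land carnivores while the other stays unlabelled. I'll correct for multiple tests and compare the K estimates, keeping the pooled summary if their directions agree and reporting the families separately if they don't.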